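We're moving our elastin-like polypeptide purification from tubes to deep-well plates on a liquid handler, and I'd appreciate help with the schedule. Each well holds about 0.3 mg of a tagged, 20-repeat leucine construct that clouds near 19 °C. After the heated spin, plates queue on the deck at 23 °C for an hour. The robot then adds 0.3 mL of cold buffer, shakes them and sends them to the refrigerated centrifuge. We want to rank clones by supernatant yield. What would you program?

As scheduled, your ranking could reflect how much protein redissolves in each well. In plates, just as in tubes, these short, hydrophobic chains can persist as aggregates long after you cool them below their cloud point, and the refrigerated spin will remove them. The first and third changes below are the priorities.

1. Eliminate the queue, because your deck is above the transition temperature. Stagger the plates so that each is heated just enough to aggregate, spun and immediately chilled.
2. Dispense 1 mL of ice-cold buffer per well. That gives 0.3 mg/mL, below the rough 0.4 mg/mL level where recovery becomes harder. Increase the volume for richer wells.
3. Pause before the cold spin and sonicate the sealed plates in an iced bath. Begin with 30 minutes and keep topping up the ice.
4. Validate a spare plate first, since the yield benefit is not well quantified and other groups' experience varies. Run pellets and supernatants from edge and center wells on a gel. If pellets retain product, add cold buffer and extend sonication.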